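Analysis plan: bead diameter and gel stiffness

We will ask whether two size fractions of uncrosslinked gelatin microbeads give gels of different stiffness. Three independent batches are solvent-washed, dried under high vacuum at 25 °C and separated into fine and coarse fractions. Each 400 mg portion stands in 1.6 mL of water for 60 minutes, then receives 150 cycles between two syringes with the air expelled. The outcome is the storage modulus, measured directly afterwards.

Drying history can distort a stiffness comparison when powder is sheared as soon as it meets water. Beads dried under high vacuum wet slowly, so they probably spend part of the mixing period unable to bond. Here, every portion has an hour in water before the first stroke, which removes that delay. We will therefore keep the preparation and use an ordinary paired analysis.

All samples will be mixed at 25 °C and one cycle per second, in random order within each batch. Moduli will be read between parallel plates at 25 °C, 1 Hz and 0.5% strain. Because trapped air can stiffen these gels considerably, any sample that draws in air will be logged and remade before measurement.

For each batch, we will calculate the logarithm of the fine fraction's modulus divided by the coarse fraction's modulus. We will average these values, form a 95% t interval with two degrees of freedom, and convert back to a ratio. That ratio will be reported as the effect of bead size at 150 cycles.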